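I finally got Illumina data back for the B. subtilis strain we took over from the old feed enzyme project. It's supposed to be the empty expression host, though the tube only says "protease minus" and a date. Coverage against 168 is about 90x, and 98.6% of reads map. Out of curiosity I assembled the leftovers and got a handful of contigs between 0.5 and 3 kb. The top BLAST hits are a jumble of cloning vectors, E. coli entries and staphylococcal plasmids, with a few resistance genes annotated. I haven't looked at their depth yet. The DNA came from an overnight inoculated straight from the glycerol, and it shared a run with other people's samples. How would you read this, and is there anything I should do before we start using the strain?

I'd suspect real foreign DNA in the strain, and wouldn't call it empty yet. Many Bacillus vectors combine E. coli backbones with staphylococcal parts from pUB110, pC194 or pE194, so that jumble fits remnants of the protease knockouts or a leftover expression plasmid. Your strain could be WB800 or WB800N, common protease-minus hosts that carry a pBR322-derived plasmid at ispA, with bla, the ColE1 origin, part of tetA and cat (disrupted by neo in WB800N). Cross-sample contamination is the other candidate.

Check depth first. Around 90x suggests a chromosomal insertion, which read pairs linking to the chromosome will confirm. Several hundredfold suggests a plasmid or amplified cassette, and your unmapped 1.4% is enough to cover 10 kb at roughly 500x. A few-fold suggests run contamination or a minority population, which matters because you didn't start from a colony.

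Then assemble all the reads together and view the graph in Bandage. Any promoter, signal peptide or enzyme gene derived from 168 will have mapped away, fragmenting the construct and hiding its cargo. Look for coverage spikes over genes such as xynA, amyE and phy, and check which proteases are actually disrupted, starting with aprE, nprE and ispA.

Meanwhile, streak the glycerol without selection and test about ten colonies by contig-specific PCR and on the matching antibiotics, with 168 as a control. If they're negative, bank one and proceed. Knockout remnants are fine provided your vectors use different markers and share no substantial sequence with them. Shared sequence makes backbone PCR misleading and can let recombination produce resistant clones without free plasmid, so either verify transformants by miniprep and digest or use a markerless host such as KO7. If you find an expression construct, a documented host is usually quicker than curing and resequencing.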